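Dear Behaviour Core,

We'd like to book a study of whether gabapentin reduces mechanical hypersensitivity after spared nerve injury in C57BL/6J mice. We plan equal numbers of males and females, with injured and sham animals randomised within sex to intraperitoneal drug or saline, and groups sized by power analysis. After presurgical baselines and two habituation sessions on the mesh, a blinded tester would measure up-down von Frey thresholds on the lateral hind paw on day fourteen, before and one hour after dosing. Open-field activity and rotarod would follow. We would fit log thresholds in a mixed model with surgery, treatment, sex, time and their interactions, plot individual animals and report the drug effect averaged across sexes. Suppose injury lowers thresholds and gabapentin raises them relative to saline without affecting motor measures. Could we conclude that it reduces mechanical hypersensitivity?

A higher von Frey threshold can mean that a mouse is less sensitive or that it is less able to respond, so we should consider sedation first. Gabapentin can cause drowsiness and poor coordination, which open-field activity and rotarod are suited to detect. Those tests come after von Frey, but the drug's effects last for roughly a few hours, so impairment is unlikely to vanish within the same session. The treated shams offer another view of general response suppression, although their thresholds may sit near the filament ceiling.

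Are we testing the right place at the right time? Standard spared nerve injury cuts the tibial and common peroneal branches and leaves the sural nerve, which supplies the lateral paw. We are therefore probing innervated skin, where hypersensitivity should be well established by day fourteen. One hour after intraperitoneal dosing is a sensible time to look for an effect. Injection stress and repeated probing could shift thresholds, but saline animals experience both, and the predose measurement shows where each group started.

We might also worry about averaging across sexes, since some immune mechanisms of neuropathic pain may differ between males and females. Gabapentin acts on a calcium channel subunit present in both, so we have little reason to expect opposing responses. With balanced groups the average is meaningful, and the interaction terms and individual plots should expose a large difference. Log thresholds suit the filament spacing, and the model lets us compare the change after gabapentin with the change after saline within injured mice.

None of these risks looks large enough to warrant a change, so I would go ahead as planned. Given the results you describe, we could conclude with good confidence that gabapentin acutely reduces mechanical hypersensitivity after spared nerve injury, averaged across sexes, at the dose and time tested. The risk that motor impairment explains the result would be low, and the claim appropriately stays with the evoked sensitivity you measured.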